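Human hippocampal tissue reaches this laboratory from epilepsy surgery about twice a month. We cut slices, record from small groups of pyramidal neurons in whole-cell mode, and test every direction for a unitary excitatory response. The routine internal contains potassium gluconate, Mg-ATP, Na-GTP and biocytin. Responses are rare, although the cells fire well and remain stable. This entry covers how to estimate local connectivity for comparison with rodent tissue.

1. Prepare a second internal without ATP and GTP. Nucleotides spilled by approaching pipettes may silence connections before recording begins, so stable cells do not guarantee a true count.
2. Alternate solutions between separate slices from each donor, matching temperature, subregion and spacing. This comparison matters most, because it separates a solution effect from a species difference.
3. Limit pressure and repeated approaches to reduce spill. Track amplitudes, since nucleotide-free recordings may run down.
4. Accumulate roughly 500 directions per solution, which is about what distinguishing 1% from 4% requires.
5. Calculate connections per tested direction and the nucleotide-free to standard ratio, with intervals clustered by donor. A ratio clearly above one indicates masking, while a wide interval settles nothing.
6. Trace filled cells, because frequent contacts between apparently unconnected neurons argue against cutting damage. If feasible, add voltage imaging as a pipette-free check.
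7. Never import a correction factor, because the limited evidence concerns rat CA3. Until these controls are complete, report the detection rate and solution without calling human circuits sparse.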